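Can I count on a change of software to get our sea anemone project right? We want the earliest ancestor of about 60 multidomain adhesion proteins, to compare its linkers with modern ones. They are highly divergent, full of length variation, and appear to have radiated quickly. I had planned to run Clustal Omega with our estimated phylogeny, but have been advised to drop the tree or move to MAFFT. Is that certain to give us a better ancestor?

No, it isn't certain for your family, but it is the right default. In simulated divergent, indel-rich, star-like families, the true guide tree worsens near-root ancestors with Clustal Omega and PAGAN, and withholding it avoids that loss. MAFFT L-INS-i and E-INS-i recover those ancestors best. For natural proteins on an estimated tree, treat that ranking as your starting assumption.

A better ancestor will still contain errors. Expect roughly a fifth of near-root positions to be wrong, and MAFFT does not rescue the very hardest families. Here is how I would proceed.

1. Build your main alignment with E-INS-i, the mode suited to several domains.
2. Whenever you use Clustal Omega or PAGAN for the earliest ancestor, omit your phylogeny. Put it back for nodes farther from the root, almost all of which it improves.
3. If you try PRANK, include the phylogeny, which adds about ten percentage points of near-root accuracy.
4. Skip default FSA. Its long, gappy alignments add many spurious ancestral residues, which would mislead a comparison of linkers.
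5. Without trimming or hand editing, run FastML marginal reconstruction with maximum-likelihood indels and a nongap probability cut-off of 0.50.
6. To see how much the choice matters for your proteins, also reconstruct the target from Clustal Omega alignments made with and without the guide tree, and from L-INS-i. Use the same phylogeny for every reconstruction. Agreement means that the choice matters little.

With a family this difficult, expect some disagreement. Resolve it by simulating families on your own tree and finding which pipeline is most accurate at the target node, which will probably be one of the MAFFT modes. Use the E-INS-i ancestor for your linker comparison unless another pipeline wins there, and mark the disputed sites as uncertain in the sequence you report.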